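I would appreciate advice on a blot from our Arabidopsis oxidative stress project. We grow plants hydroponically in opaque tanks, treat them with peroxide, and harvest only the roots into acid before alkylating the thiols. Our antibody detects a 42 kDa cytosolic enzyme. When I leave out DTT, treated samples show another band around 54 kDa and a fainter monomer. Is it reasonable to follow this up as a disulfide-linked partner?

Yes, it is. In green tissue, I would first suspect the Rubisco large subunit, which is abundant at 50–55 kDa and can give extra nonspecific signal without reductant. You harvested only roots kept out of the light, which contain essentially no Rubisco, so the usual reading stands. A DTT-sensitive band that grows as the monomer fades is a good candidate for a disulfide-linked complex. Confirm specificity as usual with unreduced knockout extract. Then immunoprecipitate the enzyme from alkylated samples, excise the upper band from a nonreducing gel, and identify its components by mass spectrometry.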